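A hasty reader of the Canadian FRAX calculator assumes that answering "yes" to prior fracture accounts for a patient's history. But that answer groups old vertebral and multiple fractures with less ominous ones. For those patients, major fracture risk is about 30% higher than the shared estimate suggests.

A similar mistake is to dismiss a Cas9 guide because a plasmid recovered from whole zebrafish embryos shows little editing. Plasmid stranded in the cytoplasm probably goes uncut and waters down the edited nuclear copies. Each figure understates something concentrated in one subset, because the remainder is counted with it.

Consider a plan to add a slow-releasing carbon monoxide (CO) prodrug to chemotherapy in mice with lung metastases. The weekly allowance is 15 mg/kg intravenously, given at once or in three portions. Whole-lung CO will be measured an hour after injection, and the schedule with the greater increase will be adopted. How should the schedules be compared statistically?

No choice of test repairs this endpoint. Prodrug-derived CO is the subset, like the high-risk patients or nuclear plasmid, and the lung's endogenous CO is the remainder. That background probably hides small additions. The divided schedule, delivering less per injection, could appear inert and be dropped even if it controls tumors better.

Fracture estimates can be multiplied and nuclei can be isolated, but neither remedy carries over. Because an effective regimen may leave tissue CO indistinguishable from control, compare biological responses instead. Run both schedules concurrently for two to four weeks, each with its own CO-depleted control and about six mice per group, all receiving chemotherapy. Image weekly, and model log signal against day, treatment and their interaction, using generalized estimating equations clustered by mouse. Adopt a tolerated schedule whose interaction is usefully negative, with its 95% interval below zero, and compare the schedules directly if both qualify.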